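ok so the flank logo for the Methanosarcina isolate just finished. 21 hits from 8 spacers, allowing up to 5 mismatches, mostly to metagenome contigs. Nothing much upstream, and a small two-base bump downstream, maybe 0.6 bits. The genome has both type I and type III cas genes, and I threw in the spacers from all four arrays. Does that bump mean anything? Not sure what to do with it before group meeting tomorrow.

It could be a PAM seen from the wrong strand, but it isn't evidence of one yet. Hits to the same spacer often come from related viruses, so your sample size is nearer 8 than 21. With eight sequences, random flanks average about 0.3 bits per position before correction, and 0.6 somewhere in the window is unremarkable, especially in AT-rich DNA.

If it is real, orientation is the likeliest reason it sits downstream. A type I PAM lies on the 5' side of the protospacer, on the strand that reads the same as the crRNA, so a reversed array puts its reverse complement downstream. Pooling could also be diluting it, because type III systems need no PAM and your four arrays may not all point the same way.

Tonight, list the hits by array and spacer, and remove any that fall in other CRISPR arrays, since their flanks are just repeats. Check that minus-strand hits were reverse complemented and that partial alignments were extended to the full spacer length before you took flanks. Then assign each array a type from its repeat and neighboring cas genes (CRISPRCasTyper helps), and orient it using the leader, with the degenerate repeat usually at the far end. Line up each array's spacers too, since array finders can leave repeat bases on them, adding mismatches and hiding the PAM inside the supposed protospacer. If nearly all share several bases at one end, return that block to the repeat and search again. Keep one best hit per spacer and read ten bases on each side by eye. If the same two bases recur across different type I spacers, and survive a cutoff of three mismatches, you have a candidate. If one or two spacers supplied them all, drop it.

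For tomorrow, show those aligned flanks grouped by array, and say, "There's a weak possible motif from eight spacers, too few to call a PAM." The next step is to search IMG/VR and digester metagenomes, adding spacers from other Methanosarcina strains with the same repeat, aiming for 30 or more independent matches.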